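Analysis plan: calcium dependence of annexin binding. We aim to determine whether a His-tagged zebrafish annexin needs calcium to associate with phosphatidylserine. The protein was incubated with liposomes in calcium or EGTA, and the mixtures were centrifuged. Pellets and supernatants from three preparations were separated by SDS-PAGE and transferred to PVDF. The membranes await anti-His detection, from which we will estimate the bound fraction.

We will block first, as usual. That order can suppress signal when lipids are spotted on a membrane and a protein must bind them there, possibly because blocker covers their head groups. Here, lipid binding took place in the tube, and the membranes carry protein transferred from a gel, so these are ordinary western blots. We will block for an hour in 5% milk, apply anti-His and secondary antibodies with washes, and image without saturation. The bound fraction will be pellet signal divided by pellet plus supernatant signal, corrected for the proportions loaded.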